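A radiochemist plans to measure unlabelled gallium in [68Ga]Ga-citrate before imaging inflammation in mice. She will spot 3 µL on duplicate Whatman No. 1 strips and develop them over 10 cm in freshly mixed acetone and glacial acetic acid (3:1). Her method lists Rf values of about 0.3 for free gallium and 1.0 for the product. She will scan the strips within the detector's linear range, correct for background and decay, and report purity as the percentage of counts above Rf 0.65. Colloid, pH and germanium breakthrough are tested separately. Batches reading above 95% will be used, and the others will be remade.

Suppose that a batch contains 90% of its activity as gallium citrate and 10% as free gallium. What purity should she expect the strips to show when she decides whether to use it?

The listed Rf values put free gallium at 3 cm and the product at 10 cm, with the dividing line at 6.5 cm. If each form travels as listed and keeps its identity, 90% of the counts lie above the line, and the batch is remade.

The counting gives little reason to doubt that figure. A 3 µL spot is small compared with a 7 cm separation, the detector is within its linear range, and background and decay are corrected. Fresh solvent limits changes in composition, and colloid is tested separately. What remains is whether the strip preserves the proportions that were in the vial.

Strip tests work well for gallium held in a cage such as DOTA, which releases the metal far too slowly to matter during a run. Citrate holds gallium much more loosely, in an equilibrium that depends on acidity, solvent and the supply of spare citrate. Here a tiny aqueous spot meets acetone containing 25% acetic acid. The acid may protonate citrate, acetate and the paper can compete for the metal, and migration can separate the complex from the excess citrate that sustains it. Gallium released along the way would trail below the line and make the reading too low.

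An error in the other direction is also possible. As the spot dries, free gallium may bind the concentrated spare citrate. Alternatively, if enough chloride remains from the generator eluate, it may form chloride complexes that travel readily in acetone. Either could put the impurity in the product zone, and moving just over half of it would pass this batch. The listed Rf values let us weigh these possibilities, because they describe where each form ends up after being spotted and developed in this very solvent. Product that fell apart on the way would not give a spot at 1.0, and free gallium swept along by chloride would not give one at 0.3. Any spare citrate has also had its chance to bind gallium in the vial, and nothing here suggests that spotting changes the balance much. Comigration would deserve more concern with a different mobile phase, such as aqueous acetate, where these positions would no longer apply. She is using freshly mixed acetone and acetic acid, just as the method specifies.

About nine tenths of the corrected counts should therefore fall above Rf 0.65. Laboratories do not all get the same results on paper, so one strip of generator eluate is a sensible routine confirmation of where free gallium runs. She can go ahead as planned, expect a reading of about 90%, and remake this batch because it falls short of 95%.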